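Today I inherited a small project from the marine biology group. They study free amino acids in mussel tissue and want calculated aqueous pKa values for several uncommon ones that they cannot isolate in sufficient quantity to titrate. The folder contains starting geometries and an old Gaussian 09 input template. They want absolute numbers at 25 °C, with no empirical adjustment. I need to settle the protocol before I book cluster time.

Nothing will be fitted, so any bias in the solvent model goes straight into my answer. I would ordinarily reach for IEF-PCM, but with UAKS cavities it can land a couple of units high. My anions and zwitterions will spill density beyond their cavities, and PCM variants deal with that differently.

The main decision, then, is to use D-PCM with explicit escaped-charge compensation. I expect it to trim typical error by half a unit to a unit. Uncompensated D-PCM would throw that benefit away.

First I'll find each protonation state's lowest conformer, optimize it with IEF-PCM/6-31+G*, and obtain thermal corrections at that level.

Next come single points with `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`. The extra PCM section gets `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and, crucially, `ICOMP=4`. I'll read the first output to confirm that compensation appears, along with cavitation, dispersion and repulsion.

I must resist tinkering. A tighter van der Waals cavity can move predictions by many units. A bigger basis tends to push them upward, probably because the radii were tuned with small bases.

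Water and hydronium go through the same procedure. Borrowing their experimental solvation energies could break the error cancellation I depend on.

After adding thermal corrections to the solution energies, I'll form ΔG for HA + H2O → A⁻ + H3O⁺ in kcal/mol, at 298 K with everything at 1 M. Then pKa = ΔG/1.364 − 1.74.

Before touching the mussel compounds, I'll test water autoionization, where pKw = ΔG/1.364 − 3.48 should give around 15–16, a little above the true 14. I'll also run known amino acids and inspect signed errors by group, since this recipe's support comes from the same compound family used to choose its settings.

I'll warn the biologists to allow roughly one unit for backbone carboxyls, two for amino groups and three for side chains. Anything resembling an arginine or tyrosine side chain may be several units high.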